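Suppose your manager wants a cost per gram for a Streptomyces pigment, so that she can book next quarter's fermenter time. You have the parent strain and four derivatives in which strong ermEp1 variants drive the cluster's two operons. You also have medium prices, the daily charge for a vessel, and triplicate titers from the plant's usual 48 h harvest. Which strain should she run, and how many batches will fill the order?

Those titers cannot support a budget yet. Nominally constitutive promoters can start production about half a day late and sustain it days longer, so your best strain may look poor at 48 h. The evidence is narrow, so check by sampling every 12 h for at least 96 h, until each titer plateaus. Measure promoter timing, strength and balance between operons separately with reporters, because two strong promoters can lower the total. Then, for each strain and harvest time, divide batch cost, including vessel time, by grams recovered. Book the cheapest combination, dividing the order by its batch yield.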